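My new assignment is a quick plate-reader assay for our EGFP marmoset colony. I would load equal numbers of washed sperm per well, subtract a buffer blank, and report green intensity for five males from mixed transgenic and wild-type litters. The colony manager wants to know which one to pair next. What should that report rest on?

Marmoset sperm can fluoresce while their DNA tests negative for EGFP. On a cytometer, a non-carrier with a transgenic littermate can score around a third positive, above a transmitting founder. I have no reason to trust whole-well brightness more.

I therefore need sperm PCR, controlled with a host gene, wild-type DNA and diluted carrier DNA. I'll confirm by PCR on skin fibroblasts frozen, thawed and regrown for at least 5 days, since sibling cells confound blood and untreated skin. My report will recommend only males positive in both.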